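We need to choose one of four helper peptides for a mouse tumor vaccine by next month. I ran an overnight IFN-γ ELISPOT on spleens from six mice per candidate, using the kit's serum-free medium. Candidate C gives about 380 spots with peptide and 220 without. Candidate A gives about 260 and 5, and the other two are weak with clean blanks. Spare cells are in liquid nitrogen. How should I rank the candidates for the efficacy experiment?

Most people would subtract the blanks and advance A, with 255 spots against 160. That could discard your best candidate. Immunization with C may have primed cells that respond to something in the kit medium, even though the other peptides did not. A cell responding to both medium and peptide makes just one spot, so subtraction removes a true responder. No standard correction recovers it.

Postpone the ranking and thaw cells from all four groups. Plate each mouse in both kit medium and RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, with no serum, albumin or substitute. The repeated kit arm controls for freezing. Use 400,000 cells per well for at most 24 hours, with blanks and with irrelevant or matching peptide at 20 µg/mL.

If C's blanks stay high in kit medium but clear in RPMI while recall survives, rank everyone on matching-peptide minus blank counts in RPMI. If recall vanishes too, check viability and a positive control first. If the blanks stay high in both, report total and net counts, and treat ongoing activation as possible but unproven.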